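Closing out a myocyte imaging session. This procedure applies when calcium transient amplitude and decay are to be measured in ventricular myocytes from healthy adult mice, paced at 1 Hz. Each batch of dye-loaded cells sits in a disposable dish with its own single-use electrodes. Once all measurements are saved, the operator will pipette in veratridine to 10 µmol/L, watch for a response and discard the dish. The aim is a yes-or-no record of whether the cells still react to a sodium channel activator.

1. Finish and save every measurement before adding veratridine. This order is what makes the dose acceptable. In paced myocytes from healthy adult mice, just 20 nmol/L brings on unpaced calcium transients within minutes, and higher doses appear to cause irreversible calcium overload. That matters when cells must go on to a drug rescue or a washout. Here nothing more is needed from them, and overload cannot alter data already collected.

2. Pipette veratridine into the dish to 10 µmol/L with pacing still running. You only want to see a reaction, so there is no need to search for a dose the cells can tolerate for long.

3. Note whether the cells respond, for instance with extra transients, a sustained rise in calcium or strong shortening. Enter yes or no, since this observation is separate from the amplitude and decay analysis.

4. Discard the dish and electrodes as chemical waste, so that no veratridine reaches the next batch. Set up a fresh dish and use the same 10 µmol/L check at its end.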